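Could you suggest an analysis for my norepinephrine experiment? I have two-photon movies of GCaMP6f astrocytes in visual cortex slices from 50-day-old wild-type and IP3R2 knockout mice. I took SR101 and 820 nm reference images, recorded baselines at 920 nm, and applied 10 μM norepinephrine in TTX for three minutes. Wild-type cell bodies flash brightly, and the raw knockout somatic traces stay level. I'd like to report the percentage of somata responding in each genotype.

Your percentage is a suitable measure. Counting can mislead in the ventral tegmental area, where nearly all wild-type somata can respond but most knockout somata may too, with a plateau around a third the height of the normal oscillations. Evidence for that is limited, and labs disagree even about wild-type responses there, so anyone working in that region must check their own preparation.

Your slices are from cortex, where deleting IP3R2 largely silences somata, and your raw traces agree. Go ahead as planned.

1. Outline expressing, SR101-positive somata on the reference images, with genotype concealed. This puts quiet cells in the denominator along with active ones.
2. Correct any movement and extract each soma's mean fluorescence. Calculate ΔF/F0 = (F − F0)/F0, where F0 is its average before the drug.
3. Find onset in each wild-type slice as the time when the whole-field signal passes its baseline mean by two standard deviations. For slices without a detectable onset, use the typical wild-type delay after switching solutions.
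4. Examine the following minute. Score a soma as responding if it exceeds its own baseline mean by four standard deviations, using the same rule for both genotypes.
5. Apply that rule to a drug-free minute as well. This shows how often spontaneous activity or noise would be scored as a response.
6. Divide responders by all selected somata in each slice, and summarize by mouse. Compare genotypes with mice as the independent units, since cells from one animal are related observations.
7. Plot each mouse's percentage with representative traces, and give the numbers of cells, slices and animals.

If the counts bear out what you see, conclude that the somatic response to norepinephrine in your cortical slices depends largely on IP3R2. Keep the statement to somata, since those are what you measured.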